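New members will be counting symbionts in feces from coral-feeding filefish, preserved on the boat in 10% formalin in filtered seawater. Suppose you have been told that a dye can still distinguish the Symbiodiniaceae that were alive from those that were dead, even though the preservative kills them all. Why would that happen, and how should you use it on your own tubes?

Most people's first move is to skip the dye and count totals, which wastes a real distinction. In trypan blue, symbionts fixed alive stay golden-brown while those dead beforehand turn blue. The probable explanation is that cells fixed alive go on keeping dye out during a short exposure. The color difference is established, but that account of it is not.

1. Fix and store healthy and heat-killed symbionts with your samples, so that you have a reference for each color.
2. Homogenize for about five seconds with fumes contained, then pass through 120 µm and 20 µm mesh. Keep the filtrate, because the symbionts go through.
3. Apply 0.16% trypan blue for five minutes, timing every tube so that they are comparable.
4. Take eight hemocytometer counts at 20× in brightfield. To exclude debris, accept only round cells of about 6–12 µm with organelles and a prominent pyrenoid or accumulation body.
5. Compute brown/(brown + blue) per fish, since recounts are not independent replicates.

Record the result as estimated viability at fixation, and use unfixed feces to demonstrate growth.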